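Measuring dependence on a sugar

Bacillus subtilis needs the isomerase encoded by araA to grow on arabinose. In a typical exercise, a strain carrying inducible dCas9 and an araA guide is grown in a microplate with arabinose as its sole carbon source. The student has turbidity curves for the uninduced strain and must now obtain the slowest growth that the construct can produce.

Let the culture enter early exponential growth on arabinose before adding inducer. Although induction at inoculation gives repression a head start, it may favor weakly repressed cells, and waiting can nearly halve the minimum growth rate. Induce once ln(OD) rises linearly, while log2(plateau OD / current OD), corrected for the blank, still exceeds three. Those remaining doublings dilute the enzyme already made. Compare minimum sliding-window slopes of ln(OD) with an induced non-targeting control at similar density. Because this advantage is not established across organisms, also run wells induced at inoculation.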